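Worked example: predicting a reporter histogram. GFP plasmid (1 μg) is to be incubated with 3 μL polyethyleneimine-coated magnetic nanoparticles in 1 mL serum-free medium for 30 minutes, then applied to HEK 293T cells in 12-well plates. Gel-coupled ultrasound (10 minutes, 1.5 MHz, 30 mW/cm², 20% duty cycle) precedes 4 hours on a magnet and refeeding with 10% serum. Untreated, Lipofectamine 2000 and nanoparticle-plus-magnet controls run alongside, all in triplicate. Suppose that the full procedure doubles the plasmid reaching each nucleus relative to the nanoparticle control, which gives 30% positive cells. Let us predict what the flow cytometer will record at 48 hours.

I first wonder whether the ultrasound could kill enough cells that I would be scoring a selected group of survivors. At 30 mW/cm², even allowing for fivefold higher intensity during pulses, I estimate a pressure amplitude of roughly 0.07 MPa. At 1.5 MHz that is a mechanical index near 0.05, far below what destructive cavitation normally needs without added microbubbles. Heating should also be small. To turn 30% positive into 40% by selection alone, the treatment would have to kill over a third of the negative cells while sparing every positive one. That is implausible at this exposure, and the nanoparticle control already shares the PEI and serum-free stresses.

Next I ask how twice the plasmid translates into fluorescence. Transient expression in 293T cells usually spans several decades, because delivery and expression vary greatly between cells. If output is roughly proportional to dose, doubling moves an expressing cell just 0.3 log units to the right, perhaps less among the brightest cells. A nucleus that received nothing still has nothing, so the new positives are dim cells that cross the gate.

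Could the percentage double anyway? That would require another 30% of all cells to lie within twofold of the threshold, which is unlikely for so broad a distribution. Even if I treat the improvement as twice as many independent delivery events among identical cells, the negative fraction falls only from 0.70 to 0.70 squared, giving 51% positive. Differences in susceptibility would lower that figure.

I therefore expect a real, moderate improvement at 48 hours: a persisting negative peak and a broad GFP-positive tail shifted to the right, overlapping heavily with the nanoparticle control. My rough estimate is 40% positive, plausibly 35 to 50%, with background-subtracted mean fluorescence across all live cells approaching twice the control. The median within the positive gate may rise less because dim newcomers join it, and viability should be similar to the nanoparticle control.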